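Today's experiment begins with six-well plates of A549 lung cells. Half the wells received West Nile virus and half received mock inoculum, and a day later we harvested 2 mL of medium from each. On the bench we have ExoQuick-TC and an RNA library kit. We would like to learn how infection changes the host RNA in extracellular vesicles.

A quick precipitation would give you a list of "vesicle changes" drawn partly from virus particles. They share the pellet, their genomes use up reads, and any host RNA they carry looks just like cargo, even after you filter out viral sequences.

Fortunately, virions tolerate heat less well than vesicles do. Clear the medium for an hour at 5,000 × g and 4°C. Now comes the step to remember: put in RNase A at 1 U/mL, without detergent, and then give it an hour at 56°C. Heat opens the virions, and the enzyme digests RNA that would otherwise linger. Centrifuge for 15 minutes at 3,000 × g and 4°C, precipitate the supernatant, and lyse the drained pellet in strong denaturant. Your mock wells get exactly the same handling.

How much cargo survives has not been quantified, so try spare medium first and check particles, markers and a few host RNAs. Stay in containment, and confirm that treatment turns both the plaque assay and viral RT-PCR negative.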